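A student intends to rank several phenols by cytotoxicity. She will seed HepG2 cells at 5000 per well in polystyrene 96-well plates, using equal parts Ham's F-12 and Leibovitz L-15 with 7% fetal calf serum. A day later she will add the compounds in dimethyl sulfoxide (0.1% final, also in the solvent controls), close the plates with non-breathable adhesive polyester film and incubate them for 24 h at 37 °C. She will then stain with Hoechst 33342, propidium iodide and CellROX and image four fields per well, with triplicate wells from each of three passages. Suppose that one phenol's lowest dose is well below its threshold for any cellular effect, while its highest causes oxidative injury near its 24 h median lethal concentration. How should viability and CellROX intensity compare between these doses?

The lowest dose should resemble the solvent control, with high viability and faint CellROX fluorescence. At the highest dose, viability should be roughly half the control value, and surviving cells should show clearly brighter CellROX staining.

Hoechst labels all nuclei, while propidium iodide enters only cells with damaged membranes. The high dose will therefore leave fewer propidium iodide-negative cells per field, a count that also captures losses through detachment. CellROX fluoresces on oxidation and is best measured per living cell, since dead cells may retain little signal.

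Could the airtight film itself stress the cells and blur this contrast? They would have to exhaust their oxygen or shift the pH substantially. The air in each well holds roughly 2 µmol of oxygen, whereas so few cells use roughly 0.1 µmol or less daily. The F-12/L-15 mixture is low in bicarbonate and should hold an acceptable pH under seal for 24 h. The film helps keep volatile phenols in their own wells, and the two doses should separate clearly.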